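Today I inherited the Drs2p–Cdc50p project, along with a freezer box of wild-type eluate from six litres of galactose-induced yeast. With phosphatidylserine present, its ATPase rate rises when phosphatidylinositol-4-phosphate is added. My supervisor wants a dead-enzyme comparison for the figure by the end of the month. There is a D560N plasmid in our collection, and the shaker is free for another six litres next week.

D560N sharply lowers expression of both Drs2p and Cdc50p, so six litres would probably leave me far short. Anything that copurifies with them would be scarce too, and I could not say whose activity had disappeared.

I will build E342Q, which blocks dephosphorylation but gives wild-type amounts of the complex. I have no reliable figure for the D560N deficit, so I will purify all three from small, equal cultures and compare both subunits. Provided E342Q holds up and shows no response to phosphatidylinositol-4-phosphate, it gets the shaker.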